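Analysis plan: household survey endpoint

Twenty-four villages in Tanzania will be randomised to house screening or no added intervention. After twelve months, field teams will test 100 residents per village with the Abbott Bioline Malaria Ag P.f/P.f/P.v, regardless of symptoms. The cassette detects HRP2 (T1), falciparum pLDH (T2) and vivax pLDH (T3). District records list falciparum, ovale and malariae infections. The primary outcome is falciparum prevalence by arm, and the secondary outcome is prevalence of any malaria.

Outcome definition. An isolated T2 line will be entered as "malaria positive, species unresolved". It will contribute to the secondary outcome immediately and to the primary outcome only after confirmation. No interim dataset will list it as probable falciparum. Most detectable malariae and ovale infections appear to produce this pattern, so following the cassette label would overstate falciparum prevalence and could distort the comparison between arms.

Field procedures. Staff will repeat invalid tests, record all three lines individually and prepare dried blood spots before giving medication. Unresolved participants will receive prompt treatment under national guidelines, with cover for falciparum.

Remaining patterns. T1 will denote falciparum whether or not T2 appears, and isolated T3 will denote vivax. Neither rules out mixed infection, nor does a negative rule out malariae or ovale. Band darkness will be disregarded because it does not identify species.

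Confirmation. Unresolved samples will undergo PCR for all four species, with expert microscopy as the fallback. Deletion testing for hrp2/3 will require PCR-confirmed falciparum. Participants with ovale will be revisited for assessment for anti-relapse therapy.

Expected misclassification. We will project the proportion of isolated T2 results due to falciparum as dF / (dF + 0.86M + 0.8O). Here F, M and O are the numbers of detectable falciparum, malariae and ovale monoinfections, and d is the proportion of falciparum giving isolated T2.

Local validation. The coefficients are tentative, particularly for ovale. Laboratories have not consistently found the cross-reaction, and it may be less common in low-density community infections. We will therefore also run PCR on a random sample of other patterns, including negatives, and cross-tabulate pattern by species, weighting for sampling. Local rates will replace the coefficients, and specificity will be reported for each non-target species.

Missing confirmation. If cases remain unresolved, prevalence in each arm will be presented first excluding and then including them.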